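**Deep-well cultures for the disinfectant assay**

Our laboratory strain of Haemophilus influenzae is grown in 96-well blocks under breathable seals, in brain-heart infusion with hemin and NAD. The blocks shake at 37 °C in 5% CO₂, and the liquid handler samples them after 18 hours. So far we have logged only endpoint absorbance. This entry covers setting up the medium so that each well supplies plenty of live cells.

Wells acidify during growth just as tubes do, so broth that suits young cultures may leave fewer survivors at sampling.

1. Adjust cooled, autoclaved broth to pH 7.5, 8.5 and 9.0 with 1 M NaOH, then filter at 0.22 µm. Covering the whole range matters most, because this organism grows well from pH 9.0 and a rise of a few tenths neutralizes little acid.
2. Supplement with 10 µg/ml hemin and 2 µg/ml NAD at the last moment, as NAD is unstable in alkali. Leave out ornithine, which lets some strains raise the pH themselves and die off.
3. Seed all wells equally and scatter the conditions across the block, so that edge evaporation favours none.
4. At 18 hours, measure pH and plate dilutions, because absorbance also registers dead cells. CFU/ml equals colonies × dilution factor ÷ ml plated.
5. Run blocks on three days and adopt the start with the highest count. Expect around four times more from 9.0 than from 7.5, though support is limited and aeration differs in blocks.
6. Confirm that assay controls behave normally, since culture pH could alter disinfectant sensitivity.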